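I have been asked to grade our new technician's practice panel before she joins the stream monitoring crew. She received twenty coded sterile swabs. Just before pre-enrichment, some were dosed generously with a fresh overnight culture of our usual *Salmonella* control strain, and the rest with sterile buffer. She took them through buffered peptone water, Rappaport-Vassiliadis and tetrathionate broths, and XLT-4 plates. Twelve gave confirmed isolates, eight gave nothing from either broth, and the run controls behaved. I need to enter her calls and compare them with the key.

Can I accept those eight as negatives? With swabs pulled from a stream, I would hesitate. Both selective broths can come up empty while the pre-enrichment still contains culturable *Salmonella*, possibly because time in the water leaves cells too stressed to tolerate them. For field swabs, I would want the pre-enrichment streaked straight onto XLT-4 before anyone wrote "not detected."

These swabs never saw a stream, though. Any *Salmonella* on them came from a large, fresh dose of the strain we keep precisely because it grows well in these broths. There is no population of waterborne cells for the broths to lose, and the controls show that the media worked. An extra plate would answer a question this panel doesn't pose.

So I will score it the ordinary way. The twelve with confirmed isolates are positive, and the eight with nothing from either broth are not detected. Then I will open the key. If a dosed swab turns up among the eight, I will go over labeling, transfer volumes and plate reading with her.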